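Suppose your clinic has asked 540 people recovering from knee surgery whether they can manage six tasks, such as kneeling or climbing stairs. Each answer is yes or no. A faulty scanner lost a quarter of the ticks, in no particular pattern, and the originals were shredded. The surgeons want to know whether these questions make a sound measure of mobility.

You might fit a Rasch model and round its predictions into the holes. But then patients with a seventy percent chance of yes always get yes. Your smooth curve becomes a step, which survives refitting, and a fit test can condemn a correct model more often than not. Accidental loss is no protection.

Instead, use marginal maximum likelihood on the surviving ticks. Need imputations? For patients with over half their answers, compute p = 1/(1 + exp(difficulty − ability)), and enter yes whenever a uniform random number falls below p. Either route brings false alarms far closer to nominal.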